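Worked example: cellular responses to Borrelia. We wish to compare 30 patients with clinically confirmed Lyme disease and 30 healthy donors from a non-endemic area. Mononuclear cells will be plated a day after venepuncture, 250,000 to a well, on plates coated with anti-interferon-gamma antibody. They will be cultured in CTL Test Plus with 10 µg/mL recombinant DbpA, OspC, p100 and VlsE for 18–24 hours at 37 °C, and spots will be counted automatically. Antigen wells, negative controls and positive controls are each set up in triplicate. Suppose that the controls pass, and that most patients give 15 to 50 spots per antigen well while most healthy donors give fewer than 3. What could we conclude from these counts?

Each spot marks approximately one cell that secreted interferon-gamma during culture. With 250,000 cells per well, 15 to 50 spots corresponds to 60 to 200 responding cells per million, while fewer than 3 corresponds to fewer than 12 per million. The typical patient therefore exceeds the typical healthy donor by more than fivefold.

Because the medium is designed to strengthen responses, we should ask whether it could be producing spots without antigen recognition. If so, we would see them in the negative control wells, and in the healthy donors' wells, which contain the same medium. Yet the negative controls pass, which also rules out high spontaneous secretion by patients' cells, and most healthy donors give almost no spots even with antigen present. Any background from the medium is far too small to account for 15 to 50 spots. The passing positive controls also show that the donors' cells could respond after the day's delay, so their low counts are meaningful.

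We can conclude that most of these Lyme patients have circulating cells, most likely effector or memory T cells, that secrete interferon-gamma in response to the Borrelia antigens, and that most non-endemic healthy donors have few or none detectable. The counts show an antigen-dependent cellular response that separates the two groups well. Since such cells can outlast an infection, they indicate immune sensitisation without telling us whether the infection is still active.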